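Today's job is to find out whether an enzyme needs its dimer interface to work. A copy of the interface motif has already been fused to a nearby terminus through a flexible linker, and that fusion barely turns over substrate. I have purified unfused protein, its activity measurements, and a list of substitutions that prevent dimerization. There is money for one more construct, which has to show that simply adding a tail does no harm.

Most people would put a dimer-breaking substitution into the tail. Yet tethered beside an undamaged site, that motif could still shut my enzyme down. The uncapped fraction is 1/(1 + C/K), so an illustrative effective concentration C of 10 mM and a feeble dissociation constant K of 1 mM leave only about a tenth free. Choosing a tighter dimer might strengthen capping too. I will order a scramble with identical composition and linker, shifting the key contacts out of register. I will call the block specific if it matches equally concentrated unfused protein in my actual assay.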